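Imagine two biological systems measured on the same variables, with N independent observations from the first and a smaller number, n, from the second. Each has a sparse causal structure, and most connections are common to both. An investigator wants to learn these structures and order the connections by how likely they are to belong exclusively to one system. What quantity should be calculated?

A learned graph misses real edges more often when observations are few. Refitting on resamples turns each edge's detection into a frequency. Let L be that frequency over size-N bootstraps of the first dataset, S over size-n bootstraps of the second, and M over size-n subsets of the first, taken without replacement.

An edge exclusive to the first system should make L − S large. So can a weak shared edge, which invites using M − S instead. But subsampling also depresses the frequencies of truly exclusive edges. That loss plausibly outweighs the correction, though the difference in replacement could matter too. Either way, L − S equals or exceeds M − S in AUROC.

For the second system's exclusive edges, subsampling leaves S intact and shrinks only what is deducted. Here S − M equals or exceeds S − L in AUROC.

These orderings hold for N/n up to ten, in sparse linear Gaussian networks of around 100 variables and artificially altered biomedical data. The argument guarantees nothing beyond those. Confirm them on simulations resembling your data, then use L − S for the first system and S − M for the second.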